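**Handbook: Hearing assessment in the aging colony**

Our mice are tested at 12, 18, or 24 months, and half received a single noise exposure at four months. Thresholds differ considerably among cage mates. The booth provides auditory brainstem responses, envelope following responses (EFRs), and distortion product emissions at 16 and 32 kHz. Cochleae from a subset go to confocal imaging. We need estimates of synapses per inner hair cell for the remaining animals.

1. **Record wave 1 at 60 dB SPL first.** This choice matters most. Although 80 dB is meant to minimize outer hair cell influences, it predicts diffuse synapse loss less accurately, adding roughly half a synapse of error.
2. **Inspect the poorest ears.** Collect extra sweeps before turning up the sound, so that you preserve the advantage.
3. **Add 70 and 80 dB if anesthesia permits.** Evidence for the best level is narrow, so assess each separately. Reducing them to a slope gains nothing.
4. **Fit synapses = b0 + b1 × amplitude in the imaged subset.** Match the frequency to the cochlear place. An emission term is optional because it helps very little.
5. **Repeat ten-fold cross-validation, splitting by animal.** Select levels using training mice only, to avoid optimism. Root-mean-square error must beat intercept-only and emission-only fits. Check residuals by threshold, frequency, and exposure.
6. **Drop the EFR when time is short.** At its best it performs about as well as step 1.
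7. **Exclude recently exposed mice.** This equation overestimates synapses within focal lesions.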